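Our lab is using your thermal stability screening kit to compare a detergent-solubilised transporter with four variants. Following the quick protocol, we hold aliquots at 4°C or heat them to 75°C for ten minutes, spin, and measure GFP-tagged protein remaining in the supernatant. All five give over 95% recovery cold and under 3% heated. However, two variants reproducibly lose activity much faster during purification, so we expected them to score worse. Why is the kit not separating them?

Most likely, 75°C is too hot to distinguish them. Many detergent-solubilised transporters aggregate between 35 and 60°C, so stable and unstable variants alike would be gone. GFP itself also starts to lose fluorescence around 75°C.

Heat aliquots of the parent for ten minutes at 30 to 65°C in 5°C steps, using a PCR block and keeping your 4°C reference. Spin as before and find the temperature giving 50% recovery. Then compare all five in triplicate at that temperature, where differences should show most clearly. Full curves will give you apparent melting temperatures. Match protein and detergent concentrations, and use your purification buffer, since a milder detergent, lipid or ligand can mask instability.

If the curves overlap, the two variants may be losing function while staying soluble. GFP can remain fluorescent on a misfolded transporter, and small aggregates survive a benchtop spin. Try 100,000 g for 30 minutes, or fluorescence size-exclusion chromatography, looking for a shrinking main peak.

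If those also match, suspect loss of stabilising lipid during purification. Measure activity or ligand binding after each step, and try adding cholesteryl hemisuccinate at a tenth of the detergent concentration by weight. Activity remaining after timed incubations would then be your better screen.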